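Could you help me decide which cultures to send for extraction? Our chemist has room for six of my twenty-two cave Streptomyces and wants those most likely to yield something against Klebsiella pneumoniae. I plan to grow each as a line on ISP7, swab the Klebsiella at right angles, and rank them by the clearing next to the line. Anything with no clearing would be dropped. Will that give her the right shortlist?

That ranking risks discarding active cultures. On ISP7, K. pneumoniae grows close to some cave Streptomyces yet is partly or completely inhibited farther out, and your ruler would give those producers a zero.

Add a matching ISP7 plate carrying an inactive isolate, and swab it with the same suspension. Compare every test streak with that control from end to end, noting where growth is absent or thinned. Build the candidate pool from all isolates that inhibit anywhere along the streak, including those with no adjacent clearing, and choose the chemist's six from that pool.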